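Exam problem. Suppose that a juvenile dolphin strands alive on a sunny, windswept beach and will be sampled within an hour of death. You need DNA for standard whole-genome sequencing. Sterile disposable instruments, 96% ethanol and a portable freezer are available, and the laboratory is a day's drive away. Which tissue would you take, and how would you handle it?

Answer. Decay during the drive is no concern, because the sample can be preserved on site. The body does lie outdoors, and prolonged exposure can fragment molecules at a surface while leaving their quantity high. That is probably why skin from mummified dolphins can give shorter DNA than deep muscle frozen at −20 °C, although laboratories disagree and the two tissues should be compared in such animals.

That reversal concerns long-dead carcasses. This dolphin is at the first of five decomposition stages, and skin generally works well through the third.

I would therefore take skin, which usually gives the most and purest DNA, and either freeze it or place it in 96% ethanol. I would digest it overnight, extract it and submit it after the provider's routine quality checks.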